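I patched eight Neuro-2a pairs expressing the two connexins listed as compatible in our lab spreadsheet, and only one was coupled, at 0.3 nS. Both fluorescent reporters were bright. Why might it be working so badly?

My first suspicion is the spreadsheet entry, since one pair at 0.3 nS could be Neuro-2a background. Trace its source and check the species, tags and assay, because "compatible" may mean mixing within one cell rather than docking between cells. If it rests on Xenopus oocytes alone, look for confirmation in mammalian cells, as coupling may not always carry over.

Next comes trafficking, as bright reporters only prove expression. Look for plaques at contacts, immunostaining if necessary. If they're absent, try less DNA and 24 to 48 hours of expression. Tags, especially N-terminal ones, can also block function, so use untagged connexins with separate reporters.

The quickest test is to patch each connexin against itself, alongside a Cx43 positive control. If both couple, suspect the pairing and change partners. If one fails, sequence that construct. If Cx43 fails too, allow overnight contact and make fresh internal solution with EGTA at pH 7.2.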